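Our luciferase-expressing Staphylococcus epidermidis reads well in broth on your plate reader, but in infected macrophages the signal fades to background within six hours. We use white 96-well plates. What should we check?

First check whether the bacteria are dying or just going dim. Macrophages can kill S. epidermidis efficiently, but light output also depends on bacterial metabolism, so survivors can fall below detection. Read parallel wells at 1, 3 and 6 hours, then wash, lyse and plate them. Alongside, read a bacterial dilution series in your assay medium to find the detection limit.

If CFU and light fall together, the loss is real. If you leave gentamicin on, even a low dose may contribute, because macrophages take it up. Compare with wells washed into antibiotic-free medium after the initial kill, plating their supernatant to check that any extra light isn't extracellular regrowth. Leave out pen/strep throughout. Check in a clear plate that the macrophages aren't washing off, too.

If CFU hold steady above the detection limit while light falls, the reporter is dimming. With a lux operon, that usually reflects low metabolism or promoter activity, and light returning soon after lysis into broth would support this. With firefly luciferase or NanoLuc, try fresh substrate at six hours. For a plasmid reporter, plate with and without selection to check retention.

If you're simply near the detection limit, use phenol red-free medium, integrate for 1 to 5 seconds with no emission filter, and try a modestly higher MOI. Keep plates at 37°C, with CO2 or HEPES during long reads. If survivors stay dark, use CFU for the later points.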